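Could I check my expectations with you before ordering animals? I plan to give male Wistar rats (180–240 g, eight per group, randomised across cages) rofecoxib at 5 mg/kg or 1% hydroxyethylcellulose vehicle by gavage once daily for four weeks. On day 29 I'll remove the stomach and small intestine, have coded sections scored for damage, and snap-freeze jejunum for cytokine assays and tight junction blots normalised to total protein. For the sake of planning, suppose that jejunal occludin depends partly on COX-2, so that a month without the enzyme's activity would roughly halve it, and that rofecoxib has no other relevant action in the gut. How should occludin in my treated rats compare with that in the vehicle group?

Your supposition concerns a month without COX-2 activity, so I first wonder whether one daily dose comes close to that. Rofecoxib inhibits reversibly, and if rats cleared it within an hour or two, the enzyme could work for much of each day and blunt the fall in occludin. But its half-life in rats is roughly several hours, it is well absorbed, and 5 mg/kg is several times the dose needed for a clear anti-inflammatory effect. That should keep the enzyme substantially inhibited through most of the interval. Some recovery before the next gavage would probably do little to a protein level reflecting weeks of treatment, so I would keep your schedule.

Both groups share the vehicle and handling, and you have assumed no other drug action in the gut. Eight rats per group should also resolve a twofold difference with ordinary blot variability. Expect jejunal occludin, normalised to total protein, to be roughly half as abundant in the treated rats as in the vehicle group.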